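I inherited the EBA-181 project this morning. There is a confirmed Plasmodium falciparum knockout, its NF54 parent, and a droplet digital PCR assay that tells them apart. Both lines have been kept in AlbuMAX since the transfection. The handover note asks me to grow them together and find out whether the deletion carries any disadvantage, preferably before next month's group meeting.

A quick AlbuMAX run could wrongly label this deletion harmless. An invasion-ligand cost that barely registers there can be severalfold greater in human serum, though I can't assume that for EBA-181. I'll therefore compete the lines in 0.5% AlbuMAX II and 10% serum simultaneously, with matched red cells, after adapting each separately to each medium for two cycles. From a 1:1 start, I'll measure the knockout fraction p every cycle for seven cycles. Each medium gets its own cost, the negative slope of ln[p/(1−p)] against cycle, and I'll test whether those slopes differ.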